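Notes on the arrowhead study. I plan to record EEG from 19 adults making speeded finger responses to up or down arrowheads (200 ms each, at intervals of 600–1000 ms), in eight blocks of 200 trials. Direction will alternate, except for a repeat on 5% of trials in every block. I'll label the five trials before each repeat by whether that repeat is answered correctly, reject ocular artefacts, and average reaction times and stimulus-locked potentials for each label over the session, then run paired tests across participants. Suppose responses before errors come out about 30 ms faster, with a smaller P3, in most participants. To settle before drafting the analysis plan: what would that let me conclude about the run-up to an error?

Each participant supplies 80 repeats. If roughly a third to a half draw errors, each label gets well over a hundred preceding trials before artefact rejection, which is enough for reaction times and a P3.

Because I am pooling over the session, could the labels simply stand for early and late trials? That would need errors to bunch in one period and responses to be much faster in that same period. Suppose the error rate climbed from 30% in the first half to 50% in the second. About 63% of errors and 42% of correct repeats would then fall late, so only about a fifth of any change between halves would enter my comparison. Producing 30 ms would take a speed-up of roughly 150 ms, which is implausible for responses that probably take only 300–400 ms to begin with. Any gradual P3 decline would be diluted in the same way. The task also lasts only about 20–30 minutes, with repeats in every block, so both labels should be drawn from throughout it. Session drift is too weak to explain the pattern, and the pooled comparison can stay.

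If the paired tests bear it out, I can conclude that errors tend to be preceded, over the previous five trials, by faster responding and a smaller P3. That association fits a slide into automatic alternation, with less evaluation of each arrowhead, before the mistake occurs.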